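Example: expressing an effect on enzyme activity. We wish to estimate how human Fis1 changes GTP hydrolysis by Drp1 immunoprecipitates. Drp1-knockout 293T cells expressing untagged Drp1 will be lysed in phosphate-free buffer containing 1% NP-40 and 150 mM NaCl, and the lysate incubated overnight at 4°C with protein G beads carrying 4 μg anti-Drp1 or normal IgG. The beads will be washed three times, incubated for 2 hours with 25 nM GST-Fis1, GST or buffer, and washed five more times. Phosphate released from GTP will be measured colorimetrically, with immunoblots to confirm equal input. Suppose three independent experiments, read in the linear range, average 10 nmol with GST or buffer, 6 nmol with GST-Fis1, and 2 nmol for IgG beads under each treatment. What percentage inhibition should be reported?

A colorimetric phosphate assay counts all free phosphate, whatever its source. The reading therefore combines hydrolysis by the immunoprecipitate with background from phosphate in the GTP stock, spontaneous hydrolysis and enzymes that stick to beads or antibody. The normal IgG beads measure that background, which must be subtracted before we take a ratio.

Could other enzymes on the beads be supplying most of the signal and hiding the effect on Drp1? Those that stick nonspecifically contribute no more than the 2 nmol seen with IgG, a fifth of the control total. To escape that subtraction, an enzyme would have to be recovered specifically with anti-Drp1, survive eight washes and rival the activity of Drp1, itself a GTPase and the protein being deliberately enriched. Nothing here suggests that. A small contribution insensitive to Fis1 would only make the inhibition of Drp1 slightly greater than we calculate, and the quantity we set out to estimate is the activity of the immunoprecipitate in any case.

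The other controls support a simple calculation. GST matches buffer, so the tag does not account for the decrease. The IgG value is the same under every treatment, so one background applies throughout. Equal input and readings in the linear range let us compare the amounts directly.

With GST or buffer, the specific activity above background is 10 − 2 = 8 nmol. With GST-Fis1, it is 6 − 2 = 4 nmol. The inhibition is then (8 − 4)/8 × 100 = 50%. Using the raw totals would give 40%, which understates the effect by counting background as activity that Fis1 could inhibit.

**We should report that 25 nM GST-Fis1 inhibited GTP hydrolysis by Drp1 immunoprecipitates by 50%**, relative to GST and after subtraction of the IgG background, together with the standard deviation of the percentages from the three experiments.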